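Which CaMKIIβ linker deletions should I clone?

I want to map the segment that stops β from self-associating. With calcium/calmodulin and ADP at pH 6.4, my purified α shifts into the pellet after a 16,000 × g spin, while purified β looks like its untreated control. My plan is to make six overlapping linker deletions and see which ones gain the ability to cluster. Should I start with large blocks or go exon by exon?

Hold off on cloning, because your full-length β may already cluster. Its assemblies largely stay in the supernatant at 16,000 × g, probably because they are smaller or less dense than those of α. A deletion that merely made them sink faster would look like a gain of clustering, and you would be mapping the wrong property.

Establish the baseline at 100,000 × g first:

1. Remove existing aggregates from every stock with 45 min at 100,000 × g and 4 °C.
2. Mix 0.5 µM kinase with 1 µM calmodulin, 2 mM CaCl2, 10 mM MgCl2 and 1 mM ADP in low-salt buffer at pH 6.4. Leave it for 5 min at room temperature.
3. Give each protein its own control at pH 7.4 with EGTA, without calcium, calmodulin or ADP.
4. Spin matched volumes for 30 min at 100,000 × g and 4 °C. Run duplicates at 16,000 × g, keeping α as the positive control.
5. Work out pellet/(pellet + supernatant) for each tube. Show induced and control fractions, and their ratio, at each force.

Don't let pelleting of free holoenzymes put you off. The controls tell you how much there is, while nothing corrects for clusters you never collected. If most of a control comes down, recheck that prep and cut the spin time.

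Expect wild-type β to rise above background at high speed, though less than α. If so, your question becomes which segments change the extent or character of clustering, and large blocks are an economical start. Test each at both forces. A response at both points to large clusters, and a response only at 100,000 × g suggests small or loose ones. Keep α out of the β tubes, since it can bring β down with it.

The linker explanation is still a hypothesis, and pelleting reports size indirectly, so check interesting deletions by light scattering or electron microscopy.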